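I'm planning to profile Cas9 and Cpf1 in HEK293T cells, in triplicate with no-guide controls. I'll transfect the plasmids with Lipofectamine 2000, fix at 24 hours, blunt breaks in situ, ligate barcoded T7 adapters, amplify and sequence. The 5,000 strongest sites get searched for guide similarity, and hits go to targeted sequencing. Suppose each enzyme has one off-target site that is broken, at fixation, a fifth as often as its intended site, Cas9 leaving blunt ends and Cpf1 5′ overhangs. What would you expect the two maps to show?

My first thought is whether the different ends would hide Cpf1 cuts. A 5′ overhang has a recessed 3′ end, which is exactly what the blunting polymerase extends, so both enzymes should yield ligatable ends. Any modest difference in capture would affect an enzyme's intended and off-target sites alike and largely cancel in their ratio. Repair speed needs no further correction, because the one-fifth figure already describes breaks present at fixation.

I also wonder whether the weaker site could fall outside the strongest 5,000. HEK293T cells have plenty of background breaks, but these are mostly dispersed, whereas nuclease cuts pile up within a few bases. If the intended site gave only five independent ends, I could easily miss its off-target. With roughly a hundred, I would expect about twenty, which should stand out. These cells transfect well and cutting should be under way at 24 hours, so I would not expect the cutoff to matter in a reasonably deep library.

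I would therefore expect each map to show a sharp intended peak and one guide-similar off-target peak roughly a fifth as strong, both absent from the no-guide controls. Cas9 ends should meet about three bases upstream of the PAM. Cpf1 ends should be staggered, around 18 and 23 bases downstream of its PAM, with fill-in making the two sides overlap by roughly four or five bases, so I would sum counts over a small window. Targeted sequencing should confirm both off-targets, although indel ratios need not be one fifth, since they reflect accumulated misrepair.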